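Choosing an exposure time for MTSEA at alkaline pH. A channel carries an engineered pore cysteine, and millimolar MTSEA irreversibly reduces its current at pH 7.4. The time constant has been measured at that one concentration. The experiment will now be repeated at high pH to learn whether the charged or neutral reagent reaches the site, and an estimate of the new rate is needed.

Do not scale the rate by charged fraction or thiolate fraction alone. Millimolar modification can be nearly saturated, apparently because a slow conformational change must expose the cysteine. Tenfold less active reagent may then slow it only twofold, and extra thiolate may add little.

Measure the time constant τ at 2 and 0.1 mM at each pH. Fit τ = τmin(1 + K/C) with a free intercept, using charged and then neutral concentration as C. Favor the species giving one rising line against 1/C. Evidence for saturation is limited, so check each site. A negligible intercept permits ordinary scaling.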